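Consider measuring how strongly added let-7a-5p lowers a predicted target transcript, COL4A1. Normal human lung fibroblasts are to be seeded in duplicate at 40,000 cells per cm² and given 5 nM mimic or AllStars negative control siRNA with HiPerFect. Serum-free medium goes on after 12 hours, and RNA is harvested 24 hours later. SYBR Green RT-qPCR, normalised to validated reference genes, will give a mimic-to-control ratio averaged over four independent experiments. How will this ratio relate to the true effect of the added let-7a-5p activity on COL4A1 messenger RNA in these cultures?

Let's follow the mimic first. Some stays in the medium or endosomes, and some loads into Argonaute alongside the fibroblasts' own abundant let-7. Incomplete delivery and existing repression may keep the effect modest, but both belong to the effect of adding mimic to these cultures.

Could transfection itself lower collagen expression? Lipid stress or duplex sensing could, but to bias our ratio they must differ between mimic and AllStars. Both arms share the reagent and serum withdrawal, and a short duplex at 5 nM is a mild exposure, so we expect little difference. If let-7 lowers a wider matrix programme through its own targets, that is still real let-7 activity.

Now we follow COL4A1 messenger RNA. Thirty-six hours allows time for loading and decay. Extraction and reverse transcription lose some transcript, but similarly in both arms, and validated reference genes correct for input. Any purely translational repression stays invisible, but we are asking about RNA.

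So the ratio should approximate the true culture-wide effect at this dose and time, without a substantial systematic bias. A ratio of 0.6 would mean about 40% less COL4A1 messenger RNA, although it would not by itself establish direct binding.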